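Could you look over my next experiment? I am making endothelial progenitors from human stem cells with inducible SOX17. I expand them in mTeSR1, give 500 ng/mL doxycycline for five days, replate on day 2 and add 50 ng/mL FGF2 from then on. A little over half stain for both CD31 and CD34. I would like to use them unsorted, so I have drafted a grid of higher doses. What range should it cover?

Put the grid aside and change what the cells grow in beforehand. Your doxycycline is already adequate and your FGF2 is past its plateau, whereas maintenance in mTeSR1 may be costing you roughly 30 percentage points of purity. Extra FGF2 will not recover that.

First, divide your stock. Keep one half as it is, and carry the other in albumin-free E8 for about three passages. That number is a sensible start, since no minimum is known.

Next, induce both halves identically in Advanced DMEM/F12 with GlutaMAX and ascorbic acid, keeping your present doses and replating step. Include wells without doxycycline and wells without FGF2.

Then stain both on matching days from 5 to 8 for CD31, CD34 and VE-cadherin. Judge by CD31/CD34 co-staining, because the other two markers can appear in incompletely converted cells.

If the E8 culture is purer, bank it and start future runs from those vials. Keep the comparison in your plan, because the evidence for this effect is narrow and your line may gain less.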